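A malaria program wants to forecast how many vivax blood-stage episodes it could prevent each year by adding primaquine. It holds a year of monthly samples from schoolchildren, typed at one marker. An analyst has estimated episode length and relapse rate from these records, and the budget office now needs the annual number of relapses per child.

At steady state, the mean number of concurrent episodes, m, equals their onset rate times their mean duration, d. With acquisition rate λ, relapse incidence is therefore m/d − λ.

Because relapses can share a marker allele, fitting tends to fragment long episodes. This lowers d and inflates the preventable count. Treat d as a probable floor and the forecast as probably too high.

The size of the error is uncertain, so simulate the cohort with durations extending severalfold higher, refit using the same priors, and budget across all scenarios whose estimates resemble the analyst's.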